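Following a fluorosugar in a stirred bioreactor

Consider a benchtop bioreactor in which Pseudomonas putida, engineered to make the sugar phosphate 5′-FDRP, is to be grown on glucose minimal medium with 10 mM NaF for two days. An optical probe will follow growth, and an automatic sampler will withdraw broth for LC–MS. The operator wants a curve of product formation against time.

Most of the 5′-FDRP in such a culture lies outside the cells, despite its charge. Cell extracts hold so little that a curve drawn from them can make a productive run look idle. A day at this fluoride dose damages membranes, even when the probe shows ordinary growth, and leakage probably contributes to the release.

Draw broth before dosing and at 2, 24, and 48 hours. Centrifuge at 5000 × g for 10 minutes, then measure supernatant and pellet extract against submicromolar standards. Plot both, and read the supernatant as the principal production curve.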